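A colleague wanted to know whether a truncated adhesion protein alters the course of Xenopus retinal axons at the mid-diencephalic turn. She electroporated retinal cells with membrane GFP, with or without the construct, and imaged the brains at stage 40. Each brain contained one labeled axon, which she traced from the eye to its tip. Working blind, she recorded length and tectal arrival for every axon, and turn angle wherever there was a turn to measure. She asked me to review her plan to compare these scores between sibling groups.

Her plan is sound. I considered whether the scores might overlook axons that stop at the turn. That happens when a whole tract is labeled together: the axons that continue supply a normal angle, length and arrival score, concealing those left behind. Such material calls for dividing the tract's greatest width past the turn by its width at the turn.

Here, though, each brain has one labeled axon, followed to its end. If it stops, it enters the table as a short axon that failed to arrive, and no successful neighbor can stand in for it. Her arrival score therefore already tells her what proportion get through. A width ratio would reflect only the caliber of one fiber and the blur of the microscope.

I told her to proceed with the comparisons as planned, using arrival proportions and lengths for all axons and angles for those that turned. She should treat each embryo as one observation and account for clutch in the usual way. The images need no further measurement.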